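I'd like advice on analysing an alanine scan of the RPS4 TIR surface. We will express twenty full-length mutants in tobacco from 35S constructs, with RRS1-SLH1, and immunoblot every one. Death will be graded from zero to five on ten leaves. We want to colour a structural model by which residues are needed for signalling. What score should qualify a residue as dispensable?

People usually worry that alanine will destabilise the protein, but your blots will reveal poor accumulation.

My concern is inferring that a part is unnecessary while the protein is in oversupply. Under those conditions, mutants often drift towards normal behaviour. In liver cancer cells, for instance, generous polymerase makes nuclear hepatitis B core mutants look more like the cytoplasmic wild type, possibly by pulling them into complexes.

Your corresponding error would be full death from a weakened receptor, shrinking the apparent signalling surface. Some suppressor alleles escape this assay, either because of overexpression or because the intact complex signals differently, and I suspect some alanine mutants could too. No cutoff would recover those.

Before colouring anything, put all twenty substitutions into the autoactive TIR fragment, residues 1–250, and express each alone. Include wild-type fragment and GFP on every leaf, plus a known neutral variant if available. Blot before collapse and score at three days. Mark a residue as contributing when its mutant accumulates normally but reproducibly kills less in either format. Reserve "possibly dispensable" for those active in both.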